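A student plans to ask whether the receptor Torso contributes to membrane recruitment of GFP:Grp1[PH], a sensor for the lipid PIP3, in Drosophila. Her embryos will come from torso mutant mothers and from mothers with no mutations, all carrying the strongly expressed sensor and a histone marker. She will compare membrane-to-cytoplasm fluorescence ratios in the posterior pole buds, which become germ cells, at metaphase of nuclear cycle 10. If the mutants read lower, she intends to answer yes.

**Question 1. When does this sensor mislead about Torso, and is her experiment affected?**

It misleads when bright poles in younger embryos are taken as proof of signaling. Before nuclei reach the surface, Drosophila embryos expressing it strongly show enrichment at both ends even without maternal Torso. She, however, is measuring buds at cycle 10 metaphase, where losing Torso does lower the membrane-to-cytoplasm ratio. That holds whatever the explanation for the earlier signal turns out to be, so her direct comparison is appropriate.

**Question 2. How does she obtain the ratios?**

She stands each embryo on its posterior end and uses a 60× oil objective. Every 30 seconds, she acquires a stack reaching 20 µm from the coverslip, with planes 1 µm apart. The histone marker identifies cycle 10 metaphase, on which she aligns the movies, keeping the 300 seconds leading up to it. This alignment matters most, because the genotypes are indistinguishable 150 seconds before metaphase.

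Next, she outlines buds and nuclei in three dimensions. Shrinking a bud's mask and removing the nucleus gives the cytoplasm. Subtracting the shrunken mask from an expanded one gives the membrane, in which she keeps pixels brighter than 105% of the mean cytoplasm around the nucleus. From the raw images, she divides mean membrane intensity by mean cytoplasmic intensity. She then averages the buds within each embryo and plots those averages against time.

**Question 3. What should she conclude from a lower mutant ratio at metaphase?**

She should take it at face value. Her baseline is true wild type, the embryos are matched by mitotic stage, and her claim concerns only the buds she measures. She needs no additional control, and should report that Torso contributes to the sensor's membrane recruitment in pole buds at cycle 10 metaphase.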